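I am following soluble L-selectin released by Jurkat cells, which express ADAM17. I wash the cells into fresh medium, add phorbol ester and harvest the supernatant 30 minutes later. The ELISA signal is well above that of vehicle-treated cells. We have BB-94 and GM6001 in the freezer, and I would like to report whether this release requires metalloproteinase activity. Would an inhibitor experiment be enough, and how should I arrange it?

Go ahead with the inhibitor experiment, which suits your question. These drugs can give misleading negatives when a receptor accumulates over days in unstimulated cultures, and in that setting stable knockdown is needed to judge ADAM17. You are collecting for 30 minutes after phorbol stimulation. That is acute, induced shedding, for which both compounds remain useful.

1. Wash the cells and distribute equal numbers into fresh medium, so that previously released L-selectin does not obscure the response.
2. Pretreat for about 30 minutes with 10 µM BB-94, 50 µM GM6001 or vehicle. Match the final DMSO concentration throughout.
3. Split each treatment into stimulated and unstimulated samples. Add your usual phorbol dose to the former, leaving the inhibitors present.
4. After 30 minutes, chill the samples, pellet the cells gently and transfer the supernatants. Check viability in the remaining cells to make sure that damage does not explain any difference.
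5. Run the ELISA within its standard range, including a medium blank. Repeat the experiment with at least three independent cultures.
6. For each treatment, subtract unstimulated release from stimulated release. Calculate fractional inhibition as 1 − (induced release with drug ÷ induced release with vehicle), and report its confidence interval.

Read the outcome in the ordinary way. If both compounds remove most of the induced signal while the cells remain viable, conclude that the release requires metalloproteinase activity. If they do not, check the stocks and dilutions first, because phorbol-induced L-selectin shedding is normally sensitive to this class of inhibitor.

Word the claim at the level you tested. Both compounds inhibit many metalloproteinases, so they cannot identify ADAM17 individually. Since you are asking only about the enzyme class, you do not need stable knockdown lines or a TIMP comparison to finish this work.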